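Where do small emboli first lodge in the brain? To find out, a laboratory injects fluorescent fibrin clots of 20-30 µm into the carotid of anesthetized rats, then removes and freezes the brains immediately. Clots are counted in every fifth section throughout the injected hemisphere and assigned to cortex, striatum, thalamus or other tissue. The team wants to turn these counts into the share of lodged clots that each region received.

The usual approach divides each regional count by the total, which fails if clots disappear before collection. In rats, small fibrin clots can all become undetectable within a day.

Suppose a region receives N clots, a fraction s survives, and a fraction f is sampled. Its expected count is N × s × f. These brains were frozen immediately, so s is essentially one. Uniform section spacing makes f equal across regions, so it cancels on division by the total. The ordinary calculation therefore holds. Divide each regional count by that rat's total, then average across rats.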